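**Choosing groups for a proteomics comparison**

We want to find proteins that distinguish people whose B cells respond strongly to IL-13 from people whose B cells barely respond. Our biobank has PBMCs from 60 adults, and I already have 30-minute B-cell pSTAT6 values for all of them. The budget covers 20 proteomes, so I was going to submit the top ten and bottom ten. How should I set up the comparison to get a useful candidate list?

**Best answer**

Reassign your groups using a downstream response before you submit anything. Some donors express more of a truncated IL-13Rα1 that supports pSTAT6 while restraining later gene induction. Your top ten could therefore include functional nonresponders, blurring the protein differences you want to find.

Negatively select B cells from each donor and culture them side by side in medium alone and with 20 ng/mL IL-13. Pilot the dose and timing first, reducing the dose if nearly everything turns CD23-positive. After roughly 24 hours, stain for viability, CD19 and CD23. Score each person as the treated minus untreated percentage of CD23-positive live B cells. Do not substitute a day-zero baseline, because CD23 starts at very different levels and declines in culture.

Confirm the extremes from another vial, then submit those, balancing the groups across proteomics batches. Keep pSTAT6 as an annotation, and check cell quality where both readouts are low.

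The donor evidence is modest, so plot the two measures to see who changes group. Your candidates will relate to CD23 induction, with any link to allergy still untested.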